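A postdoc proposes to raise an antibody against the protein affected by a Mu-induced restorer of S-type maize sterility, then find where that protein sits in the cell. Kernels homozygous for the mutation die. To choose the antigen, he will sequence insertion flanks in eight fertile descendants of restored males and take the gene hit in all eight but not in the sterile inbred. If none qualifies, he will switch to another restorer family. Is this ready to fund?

The antibody is only useful if the gene is right, and his selection rule can reject the right gene. The causal insertion sometimes goes undetected in a fertile relative, so he could abandon a perfectly good family. Missed reads or a tube swap could be responsible. So could a second restorer, since new ones arise at many loci and pollen carrying them works, but direct evidence for that explanation is thin and its rate is unknown.

He should keep insertions carried by most of the eight, start with any perfect match, and turn to near misses if there is none or it fails.

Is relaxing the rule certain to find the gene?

No. Three of four is a workable filter, but the best allowance for eight isn't established, and linked bystanders also get through. He has to test the survivors.

He should first genotype the relatives by PCR, repeating negatives with controls. Each confirmed fertile noncarrier should then be crossed to a CMS-S carrier. Normal kernels point to a separate restorer, so that plant is no evidence against the candidate. About half defective kernels indicates the same locus, and he should suspect a linked gene or another lesion in the candidate.

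To resolve insertions on one chromosome, he should pollinate a CMS-S carrier with a normal-cytoplasm nonrestorer, genotype the progeny, and identify the recombinant class with roughly half starch-filled pollen. He needs several plants per class, because stunted carriers can score low and recombinants without the causal insertion can fill some pollen that they never shed.

Finally, independent alleles must restore fertility and fail to complement kernel lethality. An insertion in the 5′ untranslated region with no phenotype is inconclusive.

Fund the genetics now, and order the antibody after that confirmation.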